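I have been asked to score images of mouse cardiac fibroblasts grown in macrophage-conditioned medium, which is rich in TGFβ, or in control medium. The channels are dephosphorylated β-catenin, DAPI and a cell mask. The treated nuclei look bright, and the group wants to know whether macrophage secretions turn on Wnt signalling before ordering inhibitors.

What if the cytoplasm brightened too? TGFβ can lift β-catenin everywhere, even this "active" form, without triggering Wnt transcription, so bright nuclei won't settle it. For every cell I'll calculate (nuclear mean − background) / (cytoplasmic mean − background), taking each compartment's background from secondary-only cells. If that climbs along with nuclear intensity, activation is plausible. If it holds or drops, I'll report accumulation without nuclear enrichment. Labs disagree here, and mouse heart cells may behave differently, so I'll request AXIN2 measurements and an APC knockdown to show that my ratio responds.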